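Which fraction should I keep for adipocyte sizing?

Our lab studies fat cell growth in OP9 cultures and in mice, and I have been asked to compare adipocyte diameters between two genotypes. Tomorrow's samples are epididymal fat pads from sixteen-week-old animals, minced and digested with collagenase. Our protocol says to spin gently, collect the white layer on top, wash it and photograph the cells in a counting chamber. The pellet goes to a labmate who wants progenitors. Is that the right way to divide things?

Yes, follow your protocol.

That division becomes risky when the adipocytes were differentiated in a dish. Your lab's OP9 cells, for instance, can form no floating layer after six days of induction, leaving every stage in the pellet, including cells above 35 µm. Some other cultures do yield floating adipocytes, and nobody knows why they differ. With cultured material, you would therefore inspect both fractions before giving either away.

Tomorrow's cells, however, come straight from adult fat pads. A cell needs to be only about 40% lipid by volume to rise in buffer, and a mature white adipocyte is almost entirely one lipid droplet. The white layer is where these cells collect, while the pellet is the stromal vascular fraction, which includes the progenitors your labmate wants.

Spin gently, lift off the layer with a wide-bore tip, and wash it in warm buffer, letting the cells rise again each time. Photograph them promptly, measure intact, nucleated cells so that oil drops are excluded, and handle both genotypes identically.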